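## LPS co-treatment can abolish the pyridostatin rise in BG4 signal

In at least one immortalized mouse macrophage line, 4 h of pyridostatin alone raises nuclear staining by the G-quadruplex (G4) antibody BG4 above that of untreated cells. When lipopolysaccharide (LPS) is added at the same time, essentially the whole rise is missing at 4 h, by both microscopy and flow cytometry. LPS alone leaves the signal unchanged. Yet the same co-treatment almost abolishes LPS-induced secretion of many cytokines.

The natural way to confirm G4 stabilization is to copy the cytokine assay's co-treatment. That design can make an active ligand look inactive.

Order matters. LPS given first also prevents the rise, but LPS added after 4 h of pyridostatin leaves it intact. Allow for the same problem with other macrophages, ligands or stimuli.

## What a flat stain means

Dropping the antibody is no sure remedy. In a chemical G4 pull-down, either agent alone raises recovery of the Il1b promoter, while the combination gives baseline recovery.

One unproven possibility is that pyridostatin briefly stabilizes G4s and shuts down transcription, removing the single-stranded DNA in which they form. Alternatively, LPS could reduce how much ligand reaches nuclear DNA, with cytokines falling by a G4-independent route.

## Staining and dosing

By default, show stabilization in unstimulated cells, comparing 25 µM pyridostatin for 4 h with matched vehicle. This establishes ligand activity. It does not show that G4s are stabilized during co-treatment or that they cause the cytokine loss.

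Choose your dose by testing viability with LPS present. In this line, pyridostatin alone is tolerated up to 100 µM for 4 h, but doses above 25 µM are toxic with 200 ng/ml LPS.

If you need raised BG4 signal in LPS-exposed cells, give 25 µM pyridostatin for 4 h before 4 h of 200 ng/ml LPS. Include a vehicle pretreatment, and measure cytokines and viability, since suppression and tolerability on this longer schedule are unproven.

## Deciding which comparison to report

Stain cells given vehicle, pyridostatin, LPS or both agents at your functional dose and time, in three independent experiments. Ligand alone must raise the signal, so troubleshoot the compound, dose and staining if it does not. If the rise persists with LPS, report the co-treatment comparison directly. If it occurs only without LPS, use ligand alone as your evidence of stabilization in unstimulated cells, report the flat co-treatment too, and do not attribute cytokine suppression to G4s on this evidence.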